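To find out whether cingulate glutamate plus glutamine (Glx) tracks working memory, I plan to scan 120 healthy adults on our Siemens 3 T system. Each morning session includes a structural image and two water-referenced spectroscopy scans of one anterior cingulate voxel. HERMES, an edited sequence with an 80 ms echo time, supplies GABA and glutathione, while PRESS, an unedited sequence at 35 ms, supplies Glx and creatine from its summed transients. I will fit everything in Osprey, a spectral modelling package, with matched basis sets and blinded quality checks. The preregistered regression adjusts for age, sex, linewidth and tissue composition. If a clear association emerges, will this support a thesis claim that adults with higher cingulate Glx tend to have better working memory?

Glutamate and glutamine overlap heavily at 3 T, which would trouble a claim about either one alone. My claim concerns their sum, and short-echo PRESS with a matched basis set is a standard way to measure it. Editing imperfections in HERMES would affect GABA and glutathione, but Glx comes from a separate acquisition, so they do not enter this estimate. Summing the PRESS transients simply improves signal relative to noise.

Could the reference create an association? A creatine ratio might vary because creatine itself varies, but I have water references. Water content and Glx both depend on the voxel's proportions of grey matter, white matter and cerebrospinal fluid, and these can change with age, as does working memory. That is a real route to confounding, but the structural image and adjustment for tissue composition and age address it. Remaining differences in water relaxation should be small in healthy adults, since a 35 ms echo limits their influence.

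Movement offers another route, because people who score poorly might also lie less still, broadening their peaks and biasing the fit. Linewidth is already in the regression, and blinded quality checks keep exclusions independent of performance. Macromolecular signals beneath Glx are modelled in Osprey, and leftover fitting error unrelated to memory would tend to weaken an association.

That leaves sampling error. With 120 people and a handful of covariates, the standard error of a correlation is about one over the square root of 112, or 0.09. Multiplying by 2.8 gives roughly 0.26 as the correlation detectable with 80% power. A weaker relationship could be missed, but a clear result from one preregistered test would be meaningful.

The design supports the proposed claim, and I am fairly confident in proceeding as planned. A clear positive association would justify saying that healthy adults with higher anterior cingulate Glx tend to have better working memory, after the stated adjustments, because that sentence asserts only the tendency that I will have measured.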